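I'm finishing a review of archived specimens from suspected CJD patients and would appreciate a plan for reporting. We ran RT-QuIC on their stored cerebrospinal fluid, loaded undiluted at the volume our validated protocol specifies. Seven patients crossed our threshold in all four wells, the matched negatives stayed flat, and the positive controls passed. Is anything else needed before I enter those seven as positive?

Dismissing these reactions because the samples were undiluted would throw away valid positives. Heavy loading is suspect in dewaxed paraffin-embedded brain, where negatives can react and microtomes can transfer prions. There, you would cut with new blades and validate one dilution against many negatives, starting at 10⁻⁴ tissue.

You tested cerebrospinal fluid at its validated loading, with no embedding or sectioning involved. Further dilution could lose real signal. Keep your usual threshold and replicate rule, record the control results, and enter all seven as RT-QuIC positive.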